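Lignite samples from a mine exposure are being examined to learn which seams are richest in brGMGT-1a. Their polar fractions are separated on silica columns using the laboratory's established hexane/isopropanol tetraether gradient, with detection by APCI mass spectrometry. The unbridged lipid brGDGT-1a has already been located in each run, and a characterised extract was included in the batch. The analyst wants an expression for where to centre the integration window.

Each compound's retention reflects its interaction with the column, so write t(bridged) = t(unbridged) + Δ, where Δ depends on the separation. On reversed-phase C18, borrowing a negative Δ from isoprenoid lipids misleads, because brGMGT-1a slightly trails brGDGT-1a. Here, retention arises from adsorption to silica out of a hexane-rich solvent, so the ordinary normal-phase value of about +20 minutes applies. It follows that t(brGMGT-1a) ≈ t(brGDGT-1a) + 20 minutes. Centre the m/z 1020.0 window there, set its edges from the characterised extract, and confirm and integrate the peaks routinely.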